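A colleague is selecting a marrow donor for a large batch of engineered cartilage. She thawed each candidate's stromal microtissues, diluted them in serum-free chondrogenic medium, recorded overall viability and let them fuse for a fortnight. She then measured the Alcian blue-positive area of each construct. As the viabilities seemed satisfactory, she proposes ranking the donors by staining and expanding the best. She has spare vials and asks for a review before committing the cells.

The ranking should wait, because it may mix matrix-forming ability with injury from the thaw. Her dilution took away DMSO and protein in one move. That can kill cells on the outside of each microtissue, presumably through oncotic shock, an abrupt loss of the osmotic pressure that proteins exert. Once packed together, the damaged surfaces form persistent seams with little glycosaminoglycan, lowering the very score she is ranking.

Satisfactory viability does not settle the matter. For evenly distributed cells, a rim of depth t holds 1 − (1 − t/R)³ of a sphere of radius R. A 500 µm microtissue would still score 88% with its outer 10 µm dead. The same rim takes a larger share of a smaller sphere, so donors need not be penalised equally.

I would have her look for pale outlines in the existing sections, then repeat the work from the spare vials, preferably using five-day microtissues for all donors.

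She should thaw at 37 °C and use warm solutions throughout. The essential change is to wash each 1 mL vial's contents in 10 mL of DMSO-free medium with 90% serum. Protein can then come down through a five-minute soak in 50% serum and another in 10%. A last wash and resuspension in serum-free chondrogenic medium precede fusion at 2% oxygen, as 20% also leaves joints pale.

The evidence comes from few donors and the mechanism is unconfirmed, so she should first pilot this beside direct dilution and never-frozen microtissues, matching donor, age and oxygen. Confocal live/dead imaging with an ethanol-killed control will show where any death lies, which resazurin cannot. At fourteen days she should inspect the interfaces and remeasure the stained area fraction.

Slightly weaker staining than fresh tissue may remain with marrow stromal cells. She can choose her donor once all candidates have entered fusion with living surfaces.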